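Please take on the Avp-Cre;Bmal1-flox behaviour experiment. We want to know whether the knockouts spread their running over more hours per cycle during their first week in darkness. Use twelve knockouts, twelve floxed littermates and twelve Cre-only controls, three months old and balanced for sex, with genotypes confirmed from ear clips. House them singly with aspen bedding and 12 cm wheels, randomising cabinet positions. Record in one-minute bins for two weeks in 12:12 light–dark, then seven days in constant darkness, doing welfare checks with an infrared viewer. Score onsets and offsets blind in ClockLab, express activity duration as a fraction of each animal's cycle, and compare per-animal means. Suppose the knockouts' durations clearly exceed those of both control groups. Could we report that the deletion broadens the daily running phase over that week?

Our signal begins as timing in the brain, becomes wheel turns, and ends as the interval between a scored onset and offset. The first place we could lose some of it is under the lights, which suppress running and can conceal a broad active phase. Measuring in darkness with infrared checks removes that masking. The previous lighting schedule may still influence those seven days, and duration may still be expanding, but the question concerns that very week, so we do not need a steady state.

Next, activity has to reach the wheel. We miss grooming, feeding and drinking, and altered vasopressin cells could plausibly affect thirst. However, the claim is specifically about running, and all groups have the same wheels and housing. If knockouts simply ran less, faint activity at the edges would tend to disappear, which would more likely shorten the measured interval than clearly lengthen it.

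Then we turn counts into boundaries. Fragmented running could blur the offsets, and a fully arrhythmic animal would have no duration to score, but that would be apparent on the actograms during scoring. One-minute bins lose almost nothing on a scale of hours. The interval includes rests, so a broader phase need not mean more total running, and the proposed wording does not say it does.

Finally, we divide by cycle length. A slower clock could add active hours merely by stretching the whole cycle, but using each animal's own period accounts for that. Seven days gives an imperfect period estimate, yet an error of roughly a quarter of an hour shifts the fraction by only about one percent. The two control groups address effects of the floxed allele and Cre alone.

None of these risks looks likely to explain a clear excess over both controls, so I would go ahead as planned. Given that result, I am fairly confident we could report that the deletion broadens the daily running phase during the first week in constant darkness.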